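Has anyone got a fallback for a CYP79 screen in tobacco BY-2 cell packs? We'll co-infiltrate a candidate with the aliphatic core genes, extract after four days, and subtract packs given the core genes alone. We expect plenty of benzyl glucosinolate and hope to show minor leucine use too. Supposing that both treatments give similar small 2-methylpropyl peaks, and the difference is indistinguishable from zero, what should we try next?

Before adding replicates, notice that your correction comes from cells with a different metabolic workload. Cells generate their own background, and may generate less when given something else to process. The correction is then too large every time, and averaging can't repair it.

In Nicotiana benthamiana leaves, the phenylalanine-using CYP79A2 can make 2-methylpropyl background undetectable, conceivably by competition. That is grounds for checking your cell packs, though no proof about them. If it happens there, your candidate's peak could be wholly its own, and the zero would conceal real leucine use.

Next, run three treatments with identical downstream genes and strain doses: no CYP79, CYP79A2 and your candidate. Stop treating the first as a constant blank, and show all three unsubtracted, with detection limits. If CYP79A2 is comparably active and removes the peak while your candidate keeps it, suspect weak activity, and test for oxime formation in microsomes supplied with leucine alone. Also repeat with the aromatic core genes. Profiles depend on the accompanying pathway, and in leaves that set can give about five times more of a leucine-derived product.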